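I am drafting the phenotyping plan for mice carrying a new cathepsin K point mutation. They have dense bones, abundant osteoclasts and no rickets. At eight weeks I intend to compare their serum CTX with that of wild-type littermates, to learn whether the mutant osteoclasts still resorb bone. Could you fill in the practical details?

Dense bone with abundant osteoclasts is the combination that matters, because in such mice CTX can be more than twice normal despite severely impaired cells. The mismatch is documented in global Snx10 deficiency, and hands-on experience extends it to cathepsin K mutants. Lack of rickets does not exempt your line.

Keep the CTX measurement, using about six mice of each genotype, and culture precursors from the same animals. If bone fills the mutant marrow space, harvest spleens from both groups. Differentiate equal numbers on bone slices and calculate pit volume per osteoclast. Real bone is essential here, because cathepsin K digests collagen and a mineral coating could miss its failure. Repeat the experiment if wild-type pits are scant.

How culture and serum compare in diagnostic accuracy remains unmeasured, but pits show directly what the cells can do. Dividing CTX by TRAcP 5b is no dependable substitute.

Should mutant pits be normal, read CTX only with histology. Should the cells form but remove little bone, conclude that the mutation impairs them, however high their CTX.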